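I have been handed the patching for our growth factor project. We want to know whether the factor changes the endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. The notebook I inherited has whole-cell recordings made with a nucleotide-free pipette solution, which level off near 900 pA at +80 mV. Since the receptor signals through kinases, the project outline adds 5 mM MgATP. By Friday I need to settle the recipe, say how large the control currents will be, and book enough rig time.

Most people would keep 900 pA as the expected amplitude, because overexpressed TRPM6/TRPM7 heteromers are reported to be insensitive to MgATP. But my channels are native, and in these cells TRPM6 only weakens the inhibition about twofold. The IC50 is near 3.2 mM with it and 1.5 mM without it. Why overexpressed channels differ is unresolved, so I will plan from the native curve.

First I need a prediction. I use I = I0 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM and my nucleotide-free 900 pA as I0. Assuming complete block at saturation, 5 mM leaves about 30%, or 280 pA. I would have promised three times too much.

Do I need 5 mM? My aim is to supply kinases, so 1–2 mM is a better start, leaving about 800 or 630 pA. I will try 2 mM. The curve cannot tell me whether that sustains signalling, so I need a positive control for the pathway.

Free Mg2+ inhibits separately, with an IC50 around 0.6–0.7 mM. I will calculate it and match it between solutions, remembering that this does not remove the MgATP effect.

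Next comes a pilot that alternates nucleotide-free and 2 mM pipettes on the same days. I will read the fully developed outward current at +80 mV, around 400 seconds after break-in, since external divalent cations keep the inward current tiny. I expect a ratio near 0.7, but that is only a calculated estimate. If mine departs from it, I will titrate MgATP and fit my own curve.

Cell numbers, and therefore rig time, must come from the mean and variance in the final solution, where leak and noise count for more.

Finally, I will confirm outward rectification and suppression by high internal Mg2+. A smaller current in MgATP will be no reason to think the cells have lost TRPM6.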